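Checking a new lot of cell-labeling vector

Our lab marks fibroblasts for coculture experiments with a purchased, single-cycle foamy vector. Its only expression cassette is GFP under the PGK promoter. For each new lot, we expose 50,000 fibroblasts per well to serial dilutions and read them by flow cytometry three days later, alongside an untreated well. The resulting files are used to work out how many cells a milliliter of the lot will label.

1. Confirm on the lot sheet what drives GFP. Green counts can underestimate foamy virus infection, perhaps tenfold, when fluorescence depends on Tas, because silent or defective genomes go unseen. Here PGK drives GFP directly and no Tas step intervenes, so the standard titration applies.

2. Gate on live single cells and set the GFP boundary with the untreated well. This keeps debris and autofluorescence out of the count.

3. Choose wells that are about 2% to 20% green. In this range, most labeled cells received one vector copy.

4. Record 20,000 single cells per well. Even at 2%, that supplies about 400 positives and a relative counting error near 5%.

5. Calculate transducing units per milliliter as 50,000 × green fraction ÷ milliliters of undiluted stock added. Use the cell number at exposure, since the cells divide afterward.

6. Average the usable dilutions after checking that they agree, because disagreement suggests pipetting error or saturation. Enter the result without a correction factor, as the green cells are the labeled cells we set out to count.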